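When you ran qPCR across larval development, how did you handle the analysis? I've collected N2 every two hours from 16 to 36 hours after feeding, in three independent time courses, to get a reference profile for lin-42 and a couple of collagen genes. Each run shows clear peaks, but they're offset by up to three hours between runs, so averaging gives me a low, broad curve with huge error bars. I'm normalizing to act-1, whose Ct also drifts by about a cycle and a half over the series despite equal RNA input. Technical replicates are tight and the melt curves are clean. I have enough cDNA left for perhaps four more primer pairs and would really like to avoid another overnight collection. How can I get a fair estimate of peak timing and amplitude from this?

I haven't run these at the bench myself, but I would fix the normalization, fit each time course separately, and average the fitted parameters. You shouldn't need another collection.

- Spend three primer pairs on candidate references, such as cdc-42, pmp-3 and Y45F10D.4. Check efficiencies and stability, then normalize to the mean Ct of the stable ones. Your act-1 drift could distort expression nearly threefold.
- Use the fourth on an independent molting cycle marker, such as mlt-10, so you aren't aligning your targets on themselves.
- Fit log2 expression in each run with a cosine plus a linear trend, sharing one period across genes. Expect roughly eight hours at 25°C and longer at 20°C. If the peaks are asymmetric or unevenly spaced, fit each locally.
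- Shift each run by its marker's offset, applying the same shift to every gene. If the offset grows over time, rescale time between successive marker peaks.

Report peak time and peak-to-trough fold change for each run, with the mean and SD across the three (calculated in log2 for amplitude). Give timing both as hours after feeding and relative to the marker, and plot the individual aligned curves behind the mean.

With two-hour sampling, treat peak times as good to about an hour, and the heights of sharp collagen peaks as lower bounds.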